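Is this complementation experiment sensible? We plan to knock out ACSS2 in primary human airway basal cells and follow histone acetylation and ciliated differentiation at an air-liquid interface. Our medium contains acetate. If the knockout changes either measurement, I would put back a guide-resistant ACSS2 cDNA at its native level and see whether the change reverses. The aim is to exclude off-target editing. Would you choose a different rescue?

No, that is the right rescue for your knockout.

ACSS2 and acetate cause trouble when they are asked to stand in for lost citrate export. In primary human airway basal cells with SLC25A1 knocked down, overexpressing ACSS2 and adding acetate lowers ciliated differentiation still further, despite the enzyme raising total acetyl-CoA in basal cells. That experiment calls for the citrate transporter SLC13A5 plus citrate, which gives partial recovery.

The gene you are removing is ACSS2 itself. Putting it back at its normal level, with its substrate available, restores the very route you took away. That reasoning holds whatever makes the bypass fail in carrier knockdowns.

Prepare control cells with empty vector, knockout cells with empty vector, and knockout cells with your resistant cDNA, all from the same donors. Match viral load and use the same medium throughout. Confirm by immunoblot that the restored protein is close to the control level, then repeat whichever measurement the knockout changed. If it returns toward control, attribute the phenotype to ACSS2 loss. Go ahead with the add-back as designed.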